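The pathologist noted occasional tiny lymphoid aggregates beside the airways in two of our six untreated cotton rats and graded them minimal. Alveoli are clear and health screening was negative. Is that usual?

Yes, that's usual. Occasional small lymphoid aggregates beside the airways are a common background finding in cotton rats and other laboratory rodents, and generally represent bronchus-associated lymphoid tissue or a minor response to everyday inhaled material. A minimal grade in two of six animals, with clear alveoli and negative health screening, gives no reason to suspect infection or replace the cohort.

I'd carry on and record them as the study's baseline. If you'll be scoring lungs after vaccination or challenge, these steps will keep them from muddying the comparison:

1. Keep these two animals in the control data, since dropping them would make the background look artificially clean.
2. Have the pathologist score all groups blind, with peribronchiolitis, perivasculitis, interstitial pneumonia and alveolitis recorded separately, so a small aggregate doesn't count the same as alveolar inflammation.
3. Sample the same lobes at the same levels in every animal, because these aggregates cluster near airway branch points and their apparent frequency depends on where the section falls.

It's also handy to save an image of one as your reference for a minimal grade. I'd only look further if later untreated animals showed thick cuffs around many airways, neutrophils in the airway lumens or alveolar involvement.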